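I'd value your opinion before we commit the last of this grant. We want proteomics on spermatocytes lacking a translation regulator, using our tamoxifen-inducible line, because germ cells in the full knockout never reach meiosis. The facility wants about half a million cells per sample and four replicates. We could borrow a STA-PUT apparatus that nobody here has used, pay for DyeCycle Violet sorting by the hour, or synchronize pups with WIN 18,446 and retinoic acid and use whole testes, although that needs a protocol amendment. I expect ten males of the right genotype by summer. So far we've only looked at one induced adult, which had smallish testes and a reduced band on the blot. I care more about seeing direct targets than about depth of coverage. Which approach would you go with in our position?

I would use DyeCycle Violet sorting, but spend three males on an early timing pilot before committing the money. Small testes and a weaker band could mean that you have lost the cells expressing the protein, and the remaining spermatocytes could be those that escaped deletion. Spermatocytes can lose a protein within days without dividing, and your full knockout warns that any that die may not be replaced. With all three methods, the window could close within a week of dosing.

Harvest one male each at 0, 2 and 4 days after the last injection. Pachytene cells should then mostly have been in or near meiosis when induced, bypassing the earlier requirement. Fix one testis to count spermatocytes per tubule and stain for the protein and TUNEL, and sort the other to check yield, deletion and protein loss against a control. Choose the earliest day when most target cells are negative and counts are near normal, since that also favours direct targets. Day 2 is a reasonable guess after five daily injections, but timing varies by gene and driver, so go later if counts hold and depletion is still improving.

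Sorting suits you because it gives matched stages from individual mice, and a healthy adult should supply half a million pachytene and diplotene cells in a few hours. Use four or five induced males and as many tamoxifen-treated littermates, pairing genotypes on each sorting day and keeping the rest spare. Stain an aliquot from every sort, since depletion varies between mice. Wash the cells in protein-free PBS before freezing, because serum and BSA swamp the spectra. Ask the facility about low-input preparation with DIA, as 100,000 cells or fewer may do and would cut the sorting bill.

Save some cells from every sort for RNA-seq. Proteins that change while their mRNAs hold steady are your best candidates, and CLIP or RIP from wild-type testes can later support direct binding.

STA-PUT usually needs pooled animals and several practice runs, which ten males won't cover. Synchronization becomes the better choice if you need leptotene or zygotene cells, or sorting yields are poor, but whole testes still contain somatic cells and escapers. I would submit the amendment now as a fallback. If the pilot finds no window with protein-negative spermatocytes, hold the proteomics money and put it towards CLIP.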